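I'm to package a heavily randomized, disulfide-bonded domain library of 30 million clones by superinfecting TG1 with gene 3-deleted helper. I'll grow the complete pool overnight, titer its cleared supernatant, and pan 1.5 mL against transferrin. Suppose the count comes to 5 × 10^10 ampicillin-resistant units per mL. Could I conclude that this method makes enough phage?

I have a varied population exposed to its own infectious output, so harmful members could conceivably spread and lower everyone's production. That is one proposed reason why some F-positive libraries yield orders of magnitude less than their parent scaffold, and why a titer from the parent alone would not reassure me.

But this count would come from the library itself, in the very supernatant I'll pan. Any collapse would already be in the number, and the number would be normal. Multiplying by 1.5 mL and dividing by 30 million gives an average of 2,500 copies per clone.

I could conclude that the yield is sufficient. There would be no demonstrated gain from switching to F-negative, helper-carrying producers, so I'd keep superinfection, buffer and block the supernatant, and start panning.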